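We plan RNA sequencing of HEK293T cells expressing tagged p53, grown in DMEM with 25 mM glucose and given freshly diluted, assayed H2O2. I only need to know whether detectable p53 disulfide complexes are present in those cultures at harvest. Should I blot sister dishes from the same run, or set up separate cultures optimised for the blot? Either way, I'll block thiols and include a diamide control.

Stale peroxide is the usual concern, but yours will be fresh and measured. More interesting is that your cells are richly fed before being challenged, and prior nutrition can govern a later response. High-glucose growth does largely prevent p53 complexes from accumulating after a bolus, probably by speeding their removal, whereas low-glucose growth reveals them.

That misleads someone who takes a blank lane to mean that p53 can never respond. You are asking only what these particular cultures contain. If their medium keeps complexes scarce, that scarcity is the correct answer, and optimised cultures would describe different cells.

Use the sister dishes, with the medium unchanged. Match the dose and harvest time to the sequencing samples, immunoprecipitate p53, and run it with and without reductant. Report what you see as the result for cells in 25 mM glucose.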